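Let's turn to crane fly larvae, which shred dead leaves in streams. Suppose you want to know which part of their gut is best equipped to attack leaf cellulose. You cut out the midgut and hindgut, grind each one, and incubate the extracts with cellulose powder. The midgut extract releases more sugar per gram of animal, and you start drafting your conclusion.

But think about where the leaf sits. In the midgut, it travels inside a sleeve, the peritrophic membrane. Grinding mixes in tissue enzymes that probably never touch it, and this can hand the wrong region first place.

So open each segment and any sleeve before grinding. Rinse fluid and leaf fragments into one tube, and put the wall in another. Extract and assay both, recovering fragment-bound enzymes too, then compare regions using only the contents. Support for this comes from limited beetle work, so let your wall measurements show whether it matters here.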